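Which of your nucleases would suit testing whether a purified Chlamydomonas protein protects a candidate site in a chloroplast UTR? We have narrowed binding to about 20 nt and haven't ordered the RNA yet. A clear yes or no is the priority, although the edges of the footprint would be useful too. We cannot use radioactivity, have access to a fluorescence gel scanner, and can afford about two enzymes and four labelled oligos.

I'd use XRN-1 and bacterial PNPase, which mimic chloroplast decay from the 5′ and 3′ ends, respectively. RNase R can replace PNPase but is likelier to displace your protein.

Order four HPLC-purified RNAs:

1. For XRN-1, get about 50 nt of wild type with the site centred, a 5′ monophosphate and 3′ fluorescein.
2. Get a matching site mutant.
3. For PNPase, get wild type with 5′ fluorescein and a 3′ hydroxyl, ending 0 to 1 nt after your 20-nt region. A tail can let PNPase push through a bound protein, though some proteins hold firm.
4. Get its matching mutant too.

Prebind 25 nM RNA with 250 nM protein, then digest for 5 to 30 minutes with just enough enzyme to clear naked RNA. Both need magnesium, and PNPase needs phosphate. Run a 15% urea gel with an alkaline hydrolysis ladder and no-enzyme controls. Your yes is full-length survival with PNPase, or a shortened XRN-1 band marking the 5′ edge, requiring both protein and intact site. Check any negative by gel shift on the same RNA. Map the 3′ edge later with a tailed RNA, trying yeast Dis3 if PNPase runs through.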